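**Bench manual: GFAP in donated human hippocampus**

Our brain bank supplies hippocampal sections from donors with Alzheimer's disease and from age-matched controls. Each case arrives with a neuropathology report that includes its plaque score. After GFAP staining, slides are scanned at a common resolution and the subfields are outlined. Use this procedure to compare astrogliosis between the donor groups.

1. Measure positive area at one fixed threshold, to keep donors comparable.
2. Size-filter that same mask to retain clusters, because GFAP loss between plaques can hide or outweigh focal increases. Establish the cutoff on pilot slides and then lock it, since the mouse starting value of 1400 µm² may not transfer.
3. Report positive and retained areas as percentages of each subfield, because one can fall while the other rises.
4. Inspect overlays and vary the settings slightly, because the mouse evidence is inconsistent and human tissue may behave differently.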